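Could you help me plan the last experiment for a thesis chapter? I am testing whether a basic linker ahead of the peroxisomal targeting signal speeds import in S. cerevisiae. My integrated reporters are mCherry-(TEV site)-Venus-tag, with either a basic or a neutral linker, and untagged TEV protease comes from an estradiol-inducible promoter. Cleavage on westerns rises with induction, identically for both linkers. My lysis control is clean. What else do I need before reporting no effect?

Your protease is free to go wherever its substrate goes, and Pex5 delivers folded cargo with partners attached. TEV probably keeps cutting inside peroxisomes, although that has not been shown directly. Your lysis control would miss this, and the westerns could mask a tenfold gap in import before cleavage.

Use the same strains to locate mCherry, which reaches peroxisomes only if import precedes the cut.

1. Induce across about a hundredfold protease range, add protease-free controls, and verify equal reporter levels.
2. Collect confocal images. Expect Venus puncta everywhere and mCherry puncta in the controls.
3. Select one dose leaving measurable diffuse and punctate mCherry in both strains.
4. Define peroxisomes by Venus, correct for background, and divide their mean mCherry intensity by the cytosol's to get B.
5. Compare approximate imported fractions using f = Bv/(Bv + 1 − v), taking peroxisomes as v = 0.0085 of cell volume.

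For confirmation, put each tag on VioE, leaving VioA and VioB cytosolic. The linker with higher f should give less pigment relative to *pex5Δ*.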